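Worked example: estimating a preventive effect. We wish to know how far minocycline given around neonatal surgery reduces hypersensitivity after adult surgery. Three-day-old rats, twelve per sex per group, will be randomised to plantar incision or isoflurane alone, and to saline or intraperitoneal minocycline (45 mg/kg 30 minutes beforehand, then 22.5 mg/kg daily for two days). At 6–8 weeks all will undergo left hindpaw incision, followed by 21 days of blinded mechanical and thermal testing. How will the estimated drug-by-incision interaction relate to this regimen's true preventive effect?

From the pup's point of view, the first events are removal from the dam, a possibly irritating abdominal injection and a half-hour wait, followed by isoflurane, perhaps an incision, and two more injections over two days. Cooling and missed feeds could leave lasting effects, but all groups share the schedule. With pups kept warm and returned promptly, these should contribute little to the interaction.

During the wait, minocycline is being absorbed, and it enters the immature nervous system readily. It should therefore be present when the wound starts driving spinal activity, with the later doses covering the early inflammatory period. Weeks later the drug is gone, so it cannot act as an analgesic during testing. What remains is the lasting change in responsiveness that you want to measure.

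The pup also experiences minocycline throughout its body, with possible effects on gut flora, growth and normal microglial development. These could alter adult sensitivity even without neonatal injury, but the minocycline group without neonatal incision measures that shift, and the interaction subtracts it. To mislead, the shift would have to be large enough to push responses against a testing limit, or toxicity would have to remove animals selectively. Neither seems likely, and weights, survival and adult baselines would reveal them. Any action at the wound rather than in the cord still counts towards this regimen's effect.

The interaction should therefore be an essentially unbiased estimate of how far this regimen prevents the extra hypersensitivity caused by neonatal incision. Calculate it as the incised-minus-unincised difference with saline, less the same difference with minocycline, for each test over the 21 days. Report it by sex as well, since protection may be greater in males and pooling would average that away. It measures prevention by the regimen without establishing that microglia are responsible.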